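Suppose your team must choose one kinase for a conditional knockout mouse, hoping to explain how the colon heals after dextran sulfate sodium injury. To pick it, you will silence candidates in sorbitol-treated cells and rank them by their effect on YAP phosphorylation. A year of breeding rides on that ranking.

Your sorbitol concentration can pick the winner for you. At the traditional 0.2 M or above, YAP phosphorylation goes up, and you will be studying LATS and NLK. But the healing colon experiences only about the equivalent of 0.1 M. There, phosphorylation goes down and target genes come on, through OXSR1, with NLK apparently dispensable. So screen at 0.1 M for 20 minutes and look for knockdowns that erase the decrease. Labs disagree about this response, so confirm the reversal with a dose curve in your screening line first.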